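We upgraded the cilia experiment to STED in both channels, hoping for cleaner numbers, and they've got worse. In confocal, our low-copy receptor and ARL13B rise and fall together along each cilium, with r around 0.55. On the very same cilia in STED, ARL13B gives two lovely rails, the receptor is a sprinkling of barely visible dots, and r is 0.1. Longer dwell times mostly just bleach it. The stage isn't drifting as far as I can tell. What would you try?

I'd go back to confocal for the receptor and keep STED for ARL13B. Most likely STED samples too few labelled receptors and photons per spot, so the profile largely reflects chance detection, which drags r towards zero. STED also resolves dots and rails that confocal blurred together, so even perfect images could give a lower r.

Record the receptor first, then trace each cilium in STED and sample both channels along it. This measures co-distribution at confocal resolution. If you use self-labelling tags, give ARL13B Halo, which usually labels more densely than SNAP, and pilot GFP on the receptor.

1. Reanalyse first. Sum across each cilium's width, subtract background and smooth both profiles to confocal resolution, about 250 nm. If r recovers, the difference was scale or sampling noise.

2. Take two quick receptor frames and correlate them. Poor agreement in fixed cells means noise or bleaching dominates. Agreement doesn't rule out incomplete labelling, since both frames miss the same molecules. Check channel registration with beads too.

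3. If you need receptor STED to confirm its location, cut depletion power to about a third, use 40 to 50 nm pixels and accumulate fast scans. Image it first, before any confocal overview, using a photostable far-red dye such as STAR 635P with 775 nm depletion.

4. For fine positioning, measure dot distances to the rails against randomised positions, with a knockout or untagged control to establish which dots are real. If they remain too dim, try antibody amplification or DNA-PAINT in fixed cells.

Check the 0.55 too, by trimming the ends and comparing with a general ciliary membrane marker, since cilia tilting out of focus make both channels vary together.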